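A mass spectrometrist would naturally assume that the default collision energy is roughly right for every peptide. For those with more charges than basic residues, however, the best energy can be about half as high, probably because a spare proton eases cleavage. At the default, they look hard to detect.

An enzymologist might equally trust the standard buffer for the repair enzyme APE1. In it, DNA sites missing a base are cut readily, while those bearing a peptide seem resistant. With little magnesium and slightly acidic pH they are slowly cut, for unknown reasons. Both defaults hide the abilities of candidates that work best elsewhere.

Now try this exercise.

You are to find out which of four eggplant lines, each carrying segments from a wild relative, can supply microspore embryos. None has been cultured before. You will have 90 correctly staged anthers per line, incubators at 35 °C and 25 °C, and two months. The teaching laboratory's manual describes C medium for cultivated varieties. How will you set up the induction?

To solve it, treat the lines as the peptides or DNA sites, and the manual's medium as the default. Using it alone risks marking a capable line as a failure. The analogies suggest trying another condition, but cannot tell you which.

That comes from experience with a few related eggplant genotypes. Anthers that produce only callus on C medium, with 5 mg/L each of 2,4-D and kinetin, can produce direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. The reason is unknown.

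Divide each line's anthers between these media, giving three dishes of 15 on each. After eight dark days at 35 °C, move them to 25 °C in diffuse light and subculture on R regeneration medium every 15 days. Score embryos and callus separately, and reject no line on its C dishes alone.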